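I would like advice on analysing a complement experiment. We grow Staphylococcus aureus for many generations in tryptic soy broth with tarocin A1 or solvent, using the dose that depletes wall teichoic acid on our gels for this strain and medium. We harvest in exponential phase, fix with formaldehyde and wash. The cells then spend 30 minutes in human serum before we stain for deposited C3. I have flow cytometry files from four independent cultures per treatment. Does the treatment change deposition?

Compare background-corrected C3 fluorescence between treated and solvent cells, counting each independent culture as one replicate. Gate on single cells in the same way throughout, since clumps carry more stain. Take each sample's median, subtract its no-serum control, and report the treated-to-solvent ratio with a confidence interval. If the cultures were prepared in pairs on different days, use a paired analysis. Heat-inactivated serum is the usual check that the signal reflects complement activity.

Inhibitor performance becomes a concern when live, non-dividing bacteria keep building teichoic acid in serum and a drug is expected to stop them. Broth potency does not guarantee that block, and targocil in particular can leave the polymer elevated. Such experiments call for inhibitors of different steps and direct polymer measurements after the serum incubation.

Your cells were fixed before they met serum, so they could make no new wall there. The drug acted during growth in broth, under conditions you have already checked by gel. You can analyse the existing files without further inhibitor testing.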